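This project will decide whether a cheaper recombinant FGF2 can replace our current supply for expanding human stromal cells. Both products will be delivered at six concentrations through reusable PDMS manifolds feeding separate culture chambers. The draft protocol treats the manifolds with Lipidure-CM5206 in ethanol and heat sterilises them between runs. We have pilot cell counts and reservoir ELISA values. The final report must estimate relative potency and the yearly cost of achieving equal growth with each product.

Potency will be based on delivered dose. Reservoir values cannot establish this, because ethanol-applied Lipidure may leave PDMS binding protein much as if it were untreated. Unequal losses of the two formulations would then distort the purchasing decision.

**Preparation.** The essential amendment is to apply the polymer from 1:9 (v/v) absolute ethanol/chloroform. Swelling probably embeds the chains in the PDMS, and the blocking persists through several ethanol washes and heat sterilisations.

We will make a 0.5 wt% solution in a fume hood, multiplying solvent mass by 0.005/0.995. This comes to 71 mg for 1 mL ethanol and 9 mL chloroform. Fully bonded manifolds will be filled and emptied with glass and PTFE equipment, using a short contact time that leaves a spare undistorted and sealed. Since leftover chloroform harms cells, they will be vented and vacuum dried to their original dimensions and a stable mass, then sterilised and rinsed with buffer. Cell attachment surfaces will receive no polymer.

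**Qualification.** Matching manifolds with no coating, the draft coating and the amended coating will receive 0.2 mg/mL FITC-BSA in medium for three hours. After a water rinse, we will image the walls under identical confocal settings and compute (coated − background)/(untreated − background). We will proceed only if the amended coating scores clearly below one, including after our cleaning cycle.

**Exposure.** The recipe rests on slender evidence from albumin, so no standard correction factor will be assumed. We will assay each FGF2 at the manifold outlets at every dose. Any collagen in the chambers will be held constant, because it can also bind growth factor.

**Decision.** We will fit growth against outlet concentration and report relative potency as EC50(current)/EC50(cheaper), with a confidence interval across independent runs. Yearly cost will equal the concentration needed for target growth, divided by fractional recovery, multiplied by annual medium volume and price per unit mass.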